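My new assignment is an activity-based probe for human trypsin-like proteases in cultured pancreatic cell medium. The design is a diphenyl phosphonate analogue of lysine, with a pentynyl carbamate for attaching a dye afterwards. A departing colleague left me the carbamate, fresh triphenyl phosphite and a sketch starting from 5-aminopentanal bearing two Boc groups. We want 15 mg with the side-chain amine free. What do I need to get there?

I should replace the aldehyde first. The second Boc prevents ring closure on paper, yet the Lewis acid-catalysed Birum-Oleksyszyn condensation returns no more than about 5%, perhaps through loss of that group. With the nitrogen carried as an azide, I can hope for 60–70%, even with my alkyne present. Few examples support that figure, so a trial batch comes first.

1. I will treat 5-bromopentan-1-ol with sodium azide in water (80 °C, 18 hours). Ether extraction and washing must remove inorganic azide before any dichloromethane, acid or copper is used. The explosion risk means small quantities, a shield and no distillation.
2. I will oxidise to 5-azidopentanal with Dess-Martin periodinane in dichloromethane (0 °C to room temperature, 4 hours).
3. I will add the carbamate, phosphite and catalytic copper(II) triflate in dichloromethane (room temperature, 16 hours), excluding reductants that could trigger cycloaddition.
4. I will reduce with resin-bound triphenylphosphine in THF containing water (room temperature, about 72 hours), then filter.

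Infrared should show the azide gone, while NMR and mass spectra should show the alkyne and both phenyl esters intact.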